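Screening stool DNA for bile acid conversion genes is meant to reveal whether gut bacteria can perform that chemistry. In short bowel syndrome, several such genes turn up without the products, probably supplied as near relatives by other bacteria. Counting them overstates the capacity.

Likewise, the protein MPP8 is used to locate the silencing complex HUSH, yet also occupies DNA without it, so some apparent HUSH sites belong to other assemblies. Neither signature is exclusive to the thing it names.

Worked case.

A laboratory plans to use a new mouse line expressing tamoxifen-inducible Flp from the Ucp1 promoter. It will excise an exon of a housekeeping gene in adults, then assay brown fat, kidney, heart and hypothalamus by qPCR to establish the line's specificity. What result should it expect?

One signature again defines the target, with few alternatives examined. Unexamined bearers of a signature go unrecognised, making it look exclusive. Here the promoter corresponds to the stool genes, and any other recombining cells to the unrelated bacteria. Loss in brown fat alone is plausible, but would appear even if a small structure elsewhere recombined.

The related Ucp1-CreERT2 driver can act in a minority of choroid plexus cells despite unchanged hypothalamic mRNA. The Flp line may differ, and needs its own survey. Cross it to a Flp-dependent fluorescent reporter, induce identically, and examine organs broadly, including intact plexus. Choose PCR samples from the labelled sites, and report each exception by name.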